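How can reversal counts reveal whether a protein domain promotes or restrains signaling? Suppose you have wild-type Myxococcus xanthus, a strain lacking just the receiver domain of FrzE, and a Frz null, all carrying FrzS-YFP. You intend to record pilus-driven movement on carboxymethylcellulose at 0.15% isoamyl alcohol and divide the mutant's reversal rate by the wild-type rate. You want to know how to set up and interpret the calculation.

Start with what produces a count. A dose d drives the pathway, the pathway operates a polarity switch, and you record N direction changes with FrzS-YFP pole switches during a total time T of tracking moving cells. The rate is r(d) = N/T.

Reading a low mutant-to-wild-type ratio as weak signaling assumes that stronger drive never lowers r. That assumption fails for this mutant. Wild type plateaus at 0.15%, whereas the mutant reverses more at low doses and stops above about half that concentration. Whatever causes the collapse, the ratio points in opposite directions depending on the dose.

It follows that you must sample both ends and the middle. Measure all three strains at d = 0, 0.04, 0.075 and 0.15%, with the null defining the floor. Use a difference, since dividing by a small unstimulated rate is unstable:

D(d) = mutant r(d) − wild-type r(d).

Losing a required activator predicts no positive D. Losing an ordinary inhibitor predicts positive D that never turns negative. If D goes from positive to negative as dose rises, publish the full curves and reject the required-activator reading.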